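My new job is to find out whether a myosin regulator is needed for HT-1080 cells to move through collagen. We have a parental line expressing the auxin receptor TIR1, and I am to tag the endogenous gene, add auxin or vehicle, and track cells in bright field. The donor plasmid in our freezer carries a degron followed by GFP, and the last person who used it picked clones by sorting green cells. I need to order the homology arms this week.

My answer will be the gap between auxin and vehicle, so the tagged protein must work properly before induction. GFP could weaken it enough that the vehicle cells already move poorly. Complete degradation might then change nothing, and I would wrongly call the regulator dispensable.

I do not need to see the protein live, so my donor will fuse only a linker, a minimal degron and HA to it. The rest follows from that choice. I will sort on transiently expressed fluorescent Cas9, grow single clones and genotype every allele. An HA immunoblot time course will establish depletion.

Next I will track parent and clone in collagen, with and without auxin, in at least three biological replicates. I will score the fraction moving, since the remaining movers may have normal speed. The tagging cost is 1 − (vehicle clone/untreated parent), and it should be near zero. The depletion effect is 1 − (auxin clone/vehicle clone). Auxin should not affect the parent.

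The evidence blaming tag size is thin, and small tags can also do harm, so those parental wells stay in.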